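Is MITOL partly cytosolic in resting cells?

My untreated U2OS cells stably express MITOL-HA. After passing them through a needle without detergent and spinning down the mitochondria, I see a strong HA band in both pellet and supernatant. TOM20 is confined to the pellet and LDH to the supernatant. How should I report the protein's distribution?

Best answer: Don't report a cytosolic pool yet. Tagged MITOL can come off mitochondria after lysis while TOM20 stays put, possibly because p97/VCP keeps extracting it. Start again on ice, adding 10 µM of the p97 blocker NMS-873 to the lysis buffer only, beside a vehicle control. After removing nuclei, spin at 3,000 × g and then 100,000 × g. Compare final supernatant signal as a share of all three fractions. A drop with the drug suggests an artifact. Its own contribution hasn't been demonstrated, so verify the location by microscopy.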